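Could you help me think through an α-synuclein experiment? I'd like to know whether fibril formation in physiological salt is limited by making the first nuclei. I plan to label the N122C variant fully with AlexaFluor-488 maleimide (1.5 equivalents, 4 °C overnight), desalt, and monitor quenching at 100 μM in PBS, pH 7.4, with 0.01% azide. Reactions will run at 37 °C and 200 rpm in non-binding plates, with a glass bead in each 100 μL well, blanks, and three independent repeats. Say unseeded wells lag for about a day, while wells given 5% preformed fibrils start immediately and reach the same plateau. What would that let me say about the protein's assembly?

The natural reading is that getting fibrils started is the bottleneck. Seeds supply growing ends, and the immediate response shows that monomer adds readily once those exist. The matching plateau is consistent with both reactions reaching the same extent of conversion.

Could a bulky, negatively charged dye on every molecule mislead you? It would have to create a nucleation barrier that the unlabelled protein lacks. But residue 122 lies in the disordered, already acidic C-terminal tail, outside the fibril core at roughly residues 35–100, and wild-type α-synuclein is itself slow to nucleate at neutral pH. Your seeded and unseeded wells also contain the same labelled monomer, which evidently elongates well. The dye may shift the rates, so the one-day lag belongs to this construct with this bead and shaking, but it is very unlikely to produce the contrast.

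The straightforward reading holds. Under your conditions, the onset of assembly is limited by forming nuclei and multiplying them into enough growing ends, and preformed fibrils bypass that slow stage.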